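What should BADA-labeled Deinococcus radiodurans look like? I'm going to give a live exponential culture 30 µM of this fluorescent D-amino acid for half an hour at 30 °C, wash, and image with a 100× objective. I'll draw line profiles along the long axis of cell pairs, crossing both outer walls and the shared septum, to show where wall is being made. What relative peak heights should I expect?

Best answer: Any prediction from how much wall is present, or how fast it is built, assumes that the label gets incorporated everywhere. Where a probe isn't taken up, neither thickness nor activity produces signal.

Here, an actively built, two-layered septum suggests a tall middle peak. In fact you should expect two outer peaks with almost nothing between them. That is an empirical property of BADA in this organism, and its cause is unknown. Taken at face value, your profiles would suggest that septa don't grow, or that a pair is one cell.

The septa do grow, but you need a membrane stain to see them. Add 15 µM Nile Red halfway through the pulse. To locate growth, image after washing and again after one dye-free doubling, roughly 130 minutes in rich medium. In newly separated pairs, compare the lengths of green wall and of red-only wall derived from the original septum. Expect both to increase.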